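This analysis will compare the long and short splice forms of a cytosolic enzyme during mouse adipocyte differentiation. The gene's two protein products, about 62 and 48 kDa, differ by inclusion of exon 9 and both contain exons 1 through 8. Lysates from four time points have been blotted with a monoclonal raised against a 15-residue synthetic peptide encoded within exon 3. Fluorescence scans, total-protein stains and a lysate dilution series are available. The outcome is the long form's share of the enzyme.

Each band forms where the antibody meets a protein carrying its epitope. Isoforms can be unexpectedly missed or included when an immunogen reaches into alternatively spliced sequence, which only some of them share. Here the entire immunogen lies within exon 3, and both proteins contain it. We will therefore read the antibody as detecting both forms and proceed with ordinary densitometry.

Bands will be assigned by their migration against the ladder. We will measure each with the same box size and subtract local background. The dilution series will define the linear range, and samples outside that range will be rerun at a suitable loading.

For each lane, the long form's share will be calculated as long signal divided by the sum of long and short signals. Loading cancels in this ratio. Total enzyme abundance, a secondary outcome, will be the summed signal divided by the lane's total-protein stain.

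Technical repeats will be averaged within each independent culture. We will plot individual cultures at each time point, together with their mean and confidence interval.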